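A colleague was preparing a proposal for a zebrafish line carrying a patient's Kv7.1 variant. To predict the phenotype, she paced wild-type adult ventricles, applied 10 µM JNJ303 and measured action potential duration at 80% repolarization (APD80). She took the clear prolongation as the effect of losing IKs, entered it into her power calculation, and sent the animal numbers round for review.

Check that the extra duration falls in late repolarization before using it as the effect of IKs loss. Her existing traces will do: calculate APD80 − APD25 in milliseconds per heart, before and after treatment, alongside time-matched controls. IKs block should increase this difference. JNJ303 typically delays APD25 and leaves the difference almost unchanged. It is also a very poor blocker of zebrafish Kv7.1/KCNE1, with an IC50 above 100 µM, so her effect size probably belongs to another target. A mutant need not reproduce it, and the project could be underpowered.

She should also test whether the response grows when IKr is unavailable. This means giving 10 µM E4031 for 30 minutes, confirming that duration has settled, and adding the test compound without withdrawing E4031. An IKs effect should increase, which JNJ303's does not detectably do.

The revised calculation should rest on a pilot with chromanol 293B, which inhibits the fish channel, put through the same checks. Its effect alone is modest and not firmly established, so she needs her own estimate of size and variability.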